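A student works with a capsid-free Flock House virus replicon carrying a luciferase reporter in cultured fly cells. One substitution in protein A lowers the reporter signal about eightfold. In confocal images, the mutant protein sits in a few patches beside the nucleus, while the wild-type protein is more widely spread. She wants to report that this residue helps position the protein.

**1. What else could explain the patches?**

A replicon that copies itself poorly makes less protein and fewer replication sites, which may alter the picture. Comparison with wild type alone cannot exclude this.

**2. Which comparison separates the explanations?**

She should add preferably two equally impaired mutants from a functionally separate region. At imaging time, she divides luciferase by its early input reading, normalizes to the wild-type ratio, and confirms similarly reduced protein. She images everything together, including wild type and a polymerase-dead background control. In randomly chosen positive cells, she measures punctum-to-nucleus distances, summarizes per cell and repeats independently. If the matched controls look normal while her mutant clusters, low replication alone is insufficient. If they also cluster, specificity is unproven.

**3. Could nonreplicating plasmid expression settle it?**

It helps, but either outcome needs checking in replicating cells. Some hepatitis C NS5A mutants cluster from plasmids yet look normal in replicons. The evidence comes from that protein and varies among laboratories, so she should compare both systems in her fly cells.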